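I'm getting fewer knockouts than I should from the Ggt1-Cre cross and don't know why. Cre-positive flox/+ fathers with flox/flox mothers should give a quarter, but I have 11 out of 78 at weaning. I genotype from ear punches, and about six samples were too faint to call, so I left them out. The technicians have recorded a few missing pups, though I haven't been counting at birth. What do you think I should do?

I'd resolve the six faint samples first, then start counting at birth. You expected about 19 or 20 knockouts, so 11 is suspicious (p is about 0.03), but if all six were knockouts, 17 of 84 would be compatible with chance. Early death is my best guess if the shortage holds up.

Take fresh punches and rerun them with an internal control in the Cre reaction, trying a 1:10 dilution too. Then tabulate all four genotypes, by father as well as overall, because the pattern separates the causes.

- If only the knockouts are short, they are probably dying. Check cages each morning, count and weigh pups through the first week and then twice weekly, and genotype every carcass. Ask the technicians to refrigerate any they find and tell you that day. For runts fading near weaning, provide wet mash, wean later and agree humane endpoints with your vet.
- If Cre-negative flox/flox mice are in excess, you may be missing the Cre band and calling knockouts controls. Retype that group.
- If both Cre-positive classes are short, suspect the Cre assay or a transgene effect. If knockouts and Cre-negative flox/+ mice are both short, Cre may be linked to your gene, in which case a knockout father, if fertile, gets around it.

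Include primers for the deleted allele too, since germline recombination can disguise genotypes in an ordinary flox assay.

If knockouts are already missing at birth, genotype three or four litters at E18.5. Normal ratios then point to death around delivery, while a deficit means going earlier. In the kidney, Ggt1-Cre acts mainly after birth, and the placenta covers for fetal kidneys, so either result should make you suspect deletion elsewhere. Examine those pups, including skeletal preparations, and check with a reporter cross. Include the spine and tail, since this driver can recombine in the spine, though that alone wouldn't establish the cause of death.

Meanwhile, budget on one knockout per seven pups, and remember that survivors may be the mildest cases. If losses are substantial, inducible Pax8-rtTA with TetO-Cre bypasses development.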